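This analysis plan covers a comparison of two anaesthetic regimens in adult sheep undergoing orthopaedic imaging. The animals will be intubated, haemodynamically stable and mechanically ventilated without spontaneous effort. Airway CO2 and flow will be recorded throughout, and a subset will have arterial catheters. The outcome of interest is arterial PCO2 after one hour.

With the veterinary anaesthetist's approval, we will hold end-inspiration for 10 seconds and record PCO2 at the end of the following 4-second expiration. No dead-space correction will be applied. Ordinary end-tidal readings underestimate arterial values, but in adult humans this manoeuvre eliminates the average shortfall, leaving an excess of 1–2 mm Hg with a standard deviation around 3.

Human evidence is limited and may not transfer to sheep. Before adopting the estimate, we will therefore calculate bias and 95% limits of agreement against blood drawn immediately before the hold.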